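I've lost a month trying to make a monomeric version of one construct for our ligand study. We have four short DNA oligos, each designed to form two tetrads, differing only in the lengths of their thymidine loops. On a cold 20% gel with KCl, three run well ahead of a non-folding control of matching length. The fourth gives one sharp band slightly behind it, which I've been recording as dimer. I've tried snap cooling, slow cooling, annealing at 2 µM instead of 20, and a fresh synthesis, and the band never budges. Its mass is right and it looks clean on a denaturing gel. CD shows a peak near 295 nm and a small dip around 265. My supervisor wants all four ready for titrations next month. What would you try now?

I'd stop trying to convert it, because it may well be monomeric already. Loop topology alone can put a two-tetrad monomer behind an unfolded control, where dimers also run. One sharp band that ignores concentration and cooling rate fits a monomer. With your shallow 265 nm dip, it could be a chair with three anticlockwise lateral loops, though that's tentative without 2D NMR.

The quickest check is UV melting at 295 nm at about 2 and 20 to 50 µM in your titration buffer, using a shorter cell for the concentrated sample. Heat and cool at 0.2 °C per minute, with one of the fast constructs alongside. Reversible curves with the same melting temperature support a monomer, whereas a dimer should melt several degrees higher when concentrated and often shows hysteresis.

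If that's ambiguous, record an imino proton NMR spectrum. Two-tetrad monomers typically have several peaks above 12.0 ppm and lose all imino signals immediately in D2O. Multimers resonate mostly below 11.7 ppm, and their buried tetrads keep some signals overnight. NMR concentrations can create multimers absent from your titrations, so dilute DNA and potassium tenfold, separately: monomer peaks gain relative intensity. Alternatively, get a solution mass by analytical ultracentrifugation or SEC-MALS in your potassium buffer. Your routine mass check wouldn't have preserved a dimer, and ordinary size exclusion is also affected by shape.

If it's monomeric, relabel the band and start titrating all four. If it proves to be a very stable dimer, try adding a flanking thymidine at each end to discourage stacking, or changing one loop by a residue. Recheck the CD, and put any flanks on all four so that they remain comparable.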